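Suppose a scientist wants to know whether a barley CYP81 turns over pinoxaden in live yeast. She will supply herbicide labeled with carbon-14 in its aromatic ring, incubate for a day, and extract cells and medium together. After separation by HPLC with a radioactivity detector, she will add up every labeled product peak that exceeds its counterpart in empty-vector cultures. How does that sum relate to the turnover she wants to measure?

Begin with where the label goes. Each molecule carries its labeled ring through ester hydrolysis and any oxidation of the methyl group. The radioactivity in a peak is therefore proportional to the amount of material in it, whatever its identity.

Let P(i) be the fraction of recovered label in product peak i from expressing yeast, and B(i) the corresponding fraction from empty-vector yeast. Hydrolysis occurs in both, so the enzyme's contribution appears as the excess, P(i) − B(i). Fractional turnover is the sum of these differences over the product peaks that rise above background.

An assay undercounts when it leaves a major term out of that sum. This happens when a mass spectrometer monitors only pinoxaden's alcohol, since day-long cultures with active wheat or Echinochloa CYP81s give the acid and no detectable alcohol in the medium.

Here, no product is selected in advance. Acid contributes just as alcohol would, and the combined extraction includes extractable products held in the cells. She should make her usual check of label recovery and score turnover exactly as planned.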